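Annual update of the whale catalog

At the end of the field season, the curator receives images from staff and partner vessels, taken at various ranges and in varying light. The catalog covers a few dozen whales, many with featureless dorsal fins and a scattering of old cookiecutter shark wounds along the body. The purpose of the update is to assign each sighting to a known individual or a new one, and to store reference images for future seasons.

1. Request complete sequences, and admit any frame whose fin or body detail is legible. Distance, obliqueness, and an absent fin are not grounds for exclusion, nor is a lack of marks on a clearly seen whale. This step matters most. Contributors often send only broadside fin portraits, yet sunken scars can be easier to see from an angle, probably owing to shadow. Without those views, a known whale may be registered as new.

2. Arrange frames by surfacing and then by whale. Store the best of each body region for each side and viewing angle, because a scar visible from one direction may vanish from another.

3. Calculate body grade = focus + contrast. Focus takes 1 (excellent), 4 (moderate), or 9 (poor), while contrast takes 1 (ideal), 3 (reasonable), or 9 (poor). Label 2–4 excellent, 5–7 good, 10 fair, and at least 12 poor. Angle is omitted because it may be what makes the scar visible.

4. Calculate fin grade = body grade + angle + fin visibility. Angle takes 1, 2, or 9 for perpendicular, slight, or oblique views. Visibility takes 1 when complete and 8 when obstructed. Label 4–6 excellent, 7–9 good, 10–11 fair, and at least 12 poor. These penalties reflect distorted or hidden outlines. One frame can rightly be excellent for scars and poor for fins, so never remove scar evidence over its fin grade.

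5. Index the view, type of mark, location, and number of scars, so that partial views can be found again.

6. Have two examiners confirm each identity. Demand at least one conspicuous feature, and multiple body marks whenever the fin is uninformative, to guard against chance resemblance.

7. Audit the results, since the evidence for angled views is only qualitative and scar loss rates are unknown. Note the angles and ranges at which familiar scars become illegible, and count extra confirmed matches when oblique frames join a subset. Consult any genotypes, and monitor scar persistence on whales with unmistakable fins.

8. Export capture-recapture data as their own subset, under one quality standard independent of distinctiveness. Otherwise, well-marked whales would be sampled more readily than the rest.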